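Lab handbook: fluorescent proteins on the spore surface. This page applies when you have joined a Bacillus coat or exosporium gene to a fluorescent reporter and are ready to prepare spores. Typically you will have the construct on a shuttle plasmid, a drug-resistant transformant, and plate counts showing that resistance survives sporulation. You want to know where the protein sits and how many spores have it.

1. Integrate one copy at a neutral locus, such as the amylase gene, whenever proportions matter. This choice matters most, because plasmids can leave many spores dark even with over 99% marker retention. Integrated fusions are fainter but generally label more than 90%.
2. Retain the native promoter and ribosome binding site, since replacing them can move the protein.
3. Select a few hundred spores in brightfield before viewing fluorescence, so that dark ones enter the count. Set the threshold with untagged spores.
4. Calculate p = fluorescent spores / n, where n is the number scored, and the standard error sqrt(p(1 − p)/n). Repeat with independent preparations to capture batch variation.
5. Never substitute plate counts for p. Resistance shows that a viable spore carried the marker, whereas fluorescence also requires expression, maturation, assembly and attachment.
6. Reserve plasmids for qualitative screens, and confirm patterns with the integrant, because extra copies sometimes broaden localization.

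This guidance comes from exosporium proteins in a single species, so use steps 3 and 4 to establish your own strain's coverage.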